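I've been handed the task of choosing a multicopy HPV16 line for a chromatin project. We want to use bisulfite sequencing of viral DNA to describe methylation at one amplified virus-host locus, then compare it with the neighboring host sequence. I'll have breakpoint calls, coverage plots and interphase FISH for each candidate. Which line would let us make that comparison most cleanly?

The usual choice would be a line with one breakpoint pair, one focus and equal viral and flanking amplification, but those criteria can admit a line with an additional virus-only array. Related W12 subclones carry just that combination. Internal viral reads would pool both arrangements, and I'd be calling the mixture the methylation of our locus.

I therefore need each candidate's arrangements first. I'll use two-color fiber-FISH with a DNA counterstain, including fibers without flanking signal, to distinguish spaced viral signals from long virus-only stretches.

The choice itself depends on copy shares, which fibers can't give me. I'll run Southern blots of the sequenced passages with a full-length viral probe and diluted standard, checking for episomes with a non-cutter. In a separate single-cutter digest, chosen to keep junction bands away from genome length, only the junction signal counts toward the alternating repeats.

A minor virus-only array could remain even in the best candidate. I'll choose a line whose junction bands carry almost everything, and if none qualifies, I'll restrict locus-specific claims to junction-spanning reads.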